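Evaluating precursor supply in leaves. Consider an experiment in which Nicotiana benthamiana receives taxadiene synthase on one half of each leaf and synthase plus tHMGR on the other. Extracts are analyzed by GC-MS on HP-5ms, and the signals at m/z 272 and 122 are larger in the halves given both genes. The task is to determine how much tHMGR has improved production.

The larger signal may contain no additional taxadiene. HMGR, particularly tHMGR, elevates a native compound that elutes slightly earlier and shares m/z 272, 257, 122 and 107. Replication cannot reveal this, because the treatment causes it. Always express the booster without the synthase, acquire full scans, and examine the peak's leading edge for the native compound's ions at 218, 203, 175 and 147. If they appear, separate the compounds chromatographically and integrate only the synthase-dependent peak matching taxadiene's spectrum. Otherwise, a merged peak leaves the effect on yield undetermined.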